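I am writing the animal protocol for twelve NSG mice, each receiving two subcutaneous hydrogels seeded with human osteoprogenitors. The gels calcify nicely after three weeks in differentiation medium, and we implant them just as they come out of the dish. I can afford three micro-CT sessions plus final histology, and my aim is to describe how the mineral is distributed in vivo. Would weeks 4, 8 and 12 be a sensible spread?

Spend those sessions on weeks 1, 2 and 3, and take your histology at the last one. Your gels receive no BMP-2, and without such a stimulus their mineral can fade away under the skin, leaving little from about week 5. Two of your three proposed sessions could show nothing. Published twelve-week curves are a guide only if those implants also went without it.

For early contrast, supplement the first three days of induction with supersaturated calcium and phosphate. Scan the gels before surgery, without taking good calcification as a sign of durability.

Because support for this window is limited, try to fund a few pilot animals with weekly scans through week 5. Hold the threshold constant and include a hydroxyapatite phantom. For each gel, retention is current mineralized volume times mean density, divided by the same product at baseline. End the main experiment before retention falls appreciably, and stain the explants for mineral.

If week 12 is essential, write BMP-2 at implantation into the protocol, bearing in mind that some mineral may then come from the host.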